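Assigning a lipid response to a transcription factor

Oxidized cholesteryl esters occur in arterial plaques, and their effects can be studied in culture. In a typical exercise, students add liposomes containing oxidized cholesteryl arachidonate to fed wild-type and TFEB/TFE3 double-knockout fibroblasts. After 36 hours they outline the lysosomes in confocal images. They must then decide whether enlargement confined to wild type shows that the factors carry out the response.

A lysosome cannot respond to cargo it never receives. Despite their reputation as stress factors, TFEB and TFE3 can influence uptake in nourished cells. Double knockouts may collect less dextran and show no cholesterol increase after liposome treatment, which can masquerade as protection. Not every laboratory sees this, so test the cells at hand.

Begin by measuring delivery across doses and times, including short incubations. Wash the cells and calculate:

Load = treated cholesterol per mg protein − vehicle cholesterol per mg protein.

Confirm lysosomal arrival with labeled cargo, and run a brief dextran pulse. Albumin uptake and scavenger receptor levels are unreliable substitutes.

Next, give each line whatever concentrations produce the same loads, holding time constant and checking vehicle toxicity. Keep an equal-dose comparison for the total effect. Measure load again and fit response = genotype + load + genotype × load where the ranges coincide.

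One curve implicates delivery. Two curves support a role after entry, particularly if the factors enter wild-type nuclei and induce their targets. When no common load is attainable, the downstream question remains unanswered.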